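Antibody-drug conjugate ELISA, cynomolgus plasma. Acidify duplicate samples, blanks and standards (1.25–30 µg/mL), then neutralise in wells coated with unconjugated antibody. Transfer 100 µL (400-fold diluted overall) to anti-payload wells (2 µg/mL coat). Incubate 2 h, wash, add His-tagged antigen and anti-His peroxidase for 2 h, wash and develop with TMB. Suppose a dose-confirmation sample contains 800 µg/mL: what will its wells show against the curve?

Let's follow the conjugate from the tube. Acid releases it from any anti-drug antibodies, and we neutralise it over unconjugated antibody, which serves to trap those antibodies. Could we lose our analyte here through adsorption, aggregation or payload cleavage? We would need to lose over 96% to bring 800 µg/mL down to 30, over and above any proportional loss shared with the standards. That is implausible.

After 400-fold dilution we have 2 µg/mL, so we transfer 200 ng, against 7.5 ng for the top standard. Assuming a 100 µL coat, the capture well was offered 200 ng of anti-payload antibody, only part of which adsorbs and stays active. We therefore expect the capture sites to be largely filled, with much of the conjugate left in solution.

Could that surplus give us a falsely low reading through a hook effect? It would have to compete for the His-tagged antigen, but we wash it away before adding antigen. A little carryover or dissociation is unlikely to pull a loaded well below the top standard. Antigen and anti-His peroxidase do go in together, but their ratio is the same in every well, so our colour still follows the amount captured.

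We should see strong colour in both duplicates, at or near the assay's plateau and above the 30 µg/mL standard, possibly beyond the reader's range. We report that as above the quantification limit, without extrapolating. To confirm the dose, we predilute 100-fold in blank plasma to a nominal 8 µg/mL and repeat the whole procedure.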